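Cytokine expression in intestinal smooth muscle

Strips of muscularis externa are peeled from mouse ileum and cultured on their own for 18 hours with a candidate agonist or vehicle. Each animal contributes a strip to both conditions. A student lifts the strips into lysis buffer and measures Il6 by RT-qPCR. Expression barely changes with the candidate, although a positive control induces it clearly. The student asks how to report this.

A hasty verdict that the response was lost in the medium would misread this preparation. That danger arises when ileum is cultured with its mucosa and sheds responsive villi, which must then be collected separately. Peeled muscle has no villi, so the strip is the right sample. Subtract reference Cq from Il6 Cq, subtract each animal's vehicle ΔCq from its treated ΔCq, and report 2^−ΔΔCq with a confidence interval calculated across mice on the Cq scale. The candidate produced no detectable induction at this dose and time.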